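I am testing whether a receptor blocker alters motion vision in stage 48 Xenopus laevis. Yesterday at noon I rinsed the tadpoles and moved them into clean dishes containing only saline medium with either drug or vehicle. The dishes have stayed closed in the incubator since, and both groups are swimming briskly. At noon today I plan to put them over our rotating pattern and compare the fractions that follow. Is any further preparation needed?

Most people would simply run both groups and compare them, and here that is right. The comparison becomes misleading when recently fed tadpoles rest instead of swimming, which leaves their direction unscorable and can mimic poor sight. By noon, yours will have spent 24 hours in dishes with nothing to eat, and they are active. There is no reason to postpone.

Transfer three to five animals into each 15 cm test dish, still without food. Run the pattern near the rim at about 18 degrees per second, and after 15 minutes note whether each tadpole is going clockwise, going counterclockwise or doing something else. Repeat for 15 minutes with the rotation reversed. Take the mean of the two following fractions for each dish and compare drug with vehicle, including blind controls if you have them.

Keep the usual tally of motionless animals with your results, so that readers can tell activity from choice of direction. Return the tadpoles to normal meals as soon as the second reading is done.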